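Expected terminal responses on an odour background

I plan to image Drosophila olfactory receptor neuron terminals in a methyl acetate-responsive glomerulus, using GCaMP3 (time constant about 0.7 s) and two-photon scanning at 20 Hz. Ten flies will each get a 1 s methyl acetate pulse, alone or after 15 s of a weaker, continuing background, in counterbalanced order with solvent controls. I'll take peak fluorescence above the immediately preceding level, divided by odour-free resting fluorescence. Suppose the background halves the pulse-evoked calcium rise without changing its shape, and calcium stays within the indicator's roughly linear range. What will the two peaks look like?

Let's write fluorescence as a resting level plus a term proportional to calcium, smoothed by the indicator. Subtracting the level just before the pulse removes the background's standing signal, and dividing by odour-free fluorescence gives both conditions the same denominator.

First we can ask what GCaMP3 does besides report. It buffers calcium and responds slowly, so a square 1 s rise would reach only roughly three quarters of its full signal. But in the linear range, two inputs with the same shape are attenuated by the same factor. The lag would change our ratio only if the shape changed or the indicator saturated, and we have supposed neither. Sampling at 20 Hz easily captures the smoothed peak.

Next, the laser can bleach as well as excite, and the background trial may involve 15 s more scanning. A 10% loss of indicator after we measure resting fluorescence would turn a ratio of 0.50 into 0.45. At modest power we would expect less, and solvent trials of matching length would reveal it. Those trials also show any response to the solvent or airflow switch, which should be small beside a good odour response.

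Finally, methyl acetate is volatile and can linger in tubing, so the source may run down or leave residual adaptation. Counterbalancing spreads that across conditions, and our supposition already concerns the calcium rise actually evoked. The background response could itself still be declining, but after 15 s its change over one more second should be slight.

So we expect the peak on the background to be about half the peak for the pulse alone, with the same shape and timing. Both should crest near the end of the pulse or shortly afterwards and decay over a second or two. The background trace may start from a higher raw level, but if the pulse alone gives a ΔF/F of 0.8, for example, we will measure about 0.4 on the background.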